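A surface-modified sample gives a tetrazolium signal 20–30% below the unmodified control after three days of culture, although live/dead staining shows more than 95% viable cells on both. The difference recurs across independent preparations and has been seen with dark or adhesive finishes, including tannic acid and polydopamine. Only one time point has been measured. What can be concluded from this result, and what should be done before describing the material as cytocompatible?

The modified surface gives a reproducibly lower metabolic signal, but this does not establish toxicity. The likeliest explanation is fewer cells, through lower attachment or slower growth, followed by assay interference or lower metabolism per cell. Contact with a substantial polydopamine coating can slow division even while improving attachment. This varies between labs and should not be assumed for tannic acid, so check it as below. Live/dead staining misses dead cells that have detached.

I would run one experiment covering the following:

1. Count nuclei at about 4 hours and on days 1, 3 and 7, alongside the assay. An early deficit with parallel growth indicates poorer attachment, while a widening gap, even after an early lead, suggests slower division or cell loss. Equal counts point to interference or altered metabolism.
2. Incubate cell-free samples with reagent, and separately with preformed formazan. Polyphenol coatings can reduce tetrazolium, raising the signal, or retain the product, lowering it. Read the liquid in a fresh plate.
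3. Measure EdU incorporation and LDH release, with a coated lysis control, to separate slower division from death.
4. Test extracts according to ISO 10993-5, typically after 24 hours at 37 °C, with positive and negative controls. If they inhibit growth, wash the coating longer and retest. A clean extract does not exclude an effect that requires contact.

Use at least three independent preparations. Your result sits near the standard's 70% viability threshold, so it is not a comfortable pass. If extracts pass and cell numbers rise steadily with little death, cytocompatibility is justified for that cell type and duration. Report any slower growth alongside that claim.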